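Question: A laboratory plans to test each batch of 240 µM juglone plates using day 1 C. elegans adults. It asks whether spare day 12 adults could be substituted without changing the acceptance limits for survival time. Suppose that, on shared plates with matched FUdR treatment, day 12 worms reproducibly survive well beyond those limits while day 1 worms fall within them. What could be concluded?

Model answer: Only two ages are compared, which can conceal a turning point. Juglone resistance can rise to about day 3 and then fall, so a day 1 baseline may falsely suggest steady improvement. The mechanism is unresolved and labs' results differ, so a claim about aging would need checking with intermediate ages and other stressors.

Here, however, the question is whether these particular ages are interchangeable, and both have been measured directly. A peak may well lie between them, but it would change neither measurement. Whether uptake or defense explains the gap is equally irrelevant. The older worms would make good plates appear too weak, so the laboratory should reject the substitution and keep using day 1 adults.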